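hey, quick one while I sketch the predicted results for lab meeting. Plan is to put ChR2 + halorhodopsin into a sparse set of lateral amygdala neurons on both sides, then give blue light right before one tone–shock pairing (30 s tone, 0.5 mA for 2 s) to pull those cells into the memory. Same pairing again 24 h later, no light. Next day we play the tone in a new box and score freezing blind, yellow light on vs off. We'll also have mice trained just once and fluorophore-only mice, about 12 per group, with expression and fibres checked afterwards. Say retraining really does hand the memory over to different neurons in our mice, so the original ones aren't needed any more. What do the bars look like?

Imagine you get the handover pattern, every control behaves, and the conclusion is still wrong. The step those controls can't see is what the second pairing does to memory strength. The original cells might still contribute, but the memory could be so strong that silencing them leaves enough drive for maximal freezing. Once-trained mice wouldn't reveal that, because their memory is weaker.

For this to erase the whole effect, retraining would have to push freezing well into saturation. Two pairings at 0.5 mA are modest training, so I'd expect a somewhat stronger memory with room left to fall. You are also silencing cells deliberately enriched for the trace, so their sparseness offers little protection if they remain essential. I think this explanation is unlikely, and the light-off bars will help you judge it: be wary if retrained mice sit near maximum and far above once-trained mice.

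The other hidden route is weaker silencing in retrained mice because they are tested later after injection. That could matter with a short-lived vector, but one day within its expression window should make little difference. Testing the once-trained mice at the same interval after injection and first pairing removes the issue.

So, given a real handover, draw the retrained opsin mice with two high, roughly equal bars for yellow light off and on. Draw the once-trained opsin mice with a substantial light-off bar and a clearly lower light-on bar. Fluorophore-only mice get equal bars, at about the light-off level for their amount of training. As a rough sketch, you could use 60% versus 60% for retrained mice and 50% versus 25% for once-trained mice. The key comparison is the loss of the light effect after retraining. It would show that the original cells are no longer required, though it wouldn't identify their replacements.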